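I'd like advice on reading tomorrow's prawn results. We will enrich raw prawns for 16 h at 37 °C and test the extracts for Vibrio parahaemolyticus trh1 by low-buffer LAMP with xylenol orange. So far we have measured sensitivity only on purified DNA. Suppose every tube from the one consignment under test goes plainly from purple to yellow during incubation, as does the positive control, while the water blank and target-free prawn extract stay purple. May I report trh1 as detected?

Yes, that would be a positive result, and you can read it in the ordinary way.

The concern with this chemistry applies to tubes that fail to turn. In extracts of spiked, autoclaved shrimp, a trh1 primer set can make product without a clear colour change, even though it performs well on purified DNA. That is why a purple sample tube would need qPCR or buffered LAMP before you used it to clear a consignment.

Your sample tubes, however, would all be yellow. A fault that hides amplification cannot produce that result. The positive control shows that the reagents worked, and the two purple controls argue against contaminated reagents or prawn extract turning the dye by itself. Measuring a detection limit in spiked prawns would not alter this call.

Read the tubes at the scheduled time, photograph them beside the controls and discard them unopened. Give no bacterial count, since an endpoint colour after enrichment doesn't supply one. Report trh1 as detected and follow your normal procedure for a positive consignment.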